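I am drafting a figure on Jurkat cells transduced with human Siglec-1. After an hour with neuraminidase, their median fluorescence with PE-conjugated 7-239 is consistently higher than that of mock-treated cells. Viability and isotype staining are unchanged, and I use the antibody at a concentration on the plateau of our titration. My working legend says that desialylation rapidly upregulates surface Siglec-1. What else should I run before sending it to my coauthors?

Hold that legend until you have repeated the experiment with clone 7D2. A rise with 7-239 is expected even when receptor number stays constant.

Siglec-1 engages sialic acids on the same cell. Each contact is weak, but the ligands are crowded and tethered close by, which probably explains how they impede an antibody that binds half-maximally at about 3 nM. Your mock cells are therefore likely to be undercounted. Clone 7D2 is much less affected, even though both clones recognize the terminal domain and block ligand binding.

First, divide one culture between buffer alone and 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C. Use loss of MAL-II staining to show that digestion worked.

Next, titrate both antibodies on both preparations. Your existing plateau does not show that masked receptors were labeled, and nobody has established whether extra antibody or time closes the gap. Stain with one clone per tube so that neither alters the other's binding.

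Then subtract background from every median and calculate, for each clone, R = treated median / mock median. Report R(7-239) / R(7D2) as an index of unmasking. It is uncalibrated, so do not convert it to a percentage of hidden receptors.

Finally, test whether GM3 liposome binding increases and whether a Siglec-1 blocking antibody prevents that binding. Present those values without dividing by 7-239 staining, which contains part of the same effect.

If 7D2 barely moves and the index is above one across repeats, write that desialylation increases Siglec-1 accessibility with little apparent change in abundance. If both antibodies gain substantially, biotinylate the surface proteins and immunoblot before claiming upregulation. Support for 7D2 as a reference is narrow, coming from a single engineered mouse line, so treat it as approximate in Jurkat cells.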